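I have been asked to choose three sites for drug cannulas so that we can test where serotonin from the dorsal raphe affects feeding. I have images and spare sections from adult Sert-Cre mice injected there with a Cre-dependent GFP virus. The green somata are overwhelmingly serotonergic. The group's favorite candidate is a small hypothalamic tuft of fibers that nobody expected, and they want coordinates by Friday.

These images arise when any neuron expressing the virus fills its axon with GFP, including occasional cells that express without Cre. Despite convincing somata, that tuft could be converging non-serotonergic fibers. Before choosing coordinates, I will stain every candidate for GFP, serotonin transporter and serotonin. In confocal stacks, either marker must follow the green axon through consecutive planes, because a crossing proves nothing. Only confirmed fields get cannulas. GFP-only fibers stay unconfirmed, since weak staining is possible. How often leak creates whole targets is unknown, so I must look directly.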